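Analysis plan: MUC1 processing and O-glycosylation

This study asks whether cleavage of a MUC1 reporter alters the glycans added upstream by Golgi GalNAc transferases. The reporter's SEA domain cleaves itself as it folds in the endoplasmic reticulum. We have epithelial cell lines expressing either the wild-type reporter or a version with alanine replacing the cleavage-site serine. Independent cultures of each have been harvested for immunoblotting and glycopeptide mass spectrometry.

The serine mutant will serve as the uncleavable control. Cleavage-site substitutions become suspect when the modifying enzyme is also the protease, as O-GlcNAc transferase is for HCF-1. The enzyme can then remain docked on a site it cannot cut, probably depriving nearby residues of modification, and docking mutants and deletions are needed instead. Our reporter cuts itself before reaching the transferases. There is no cleaving enzyme to trap, so we will use the direct comparison.

We will first confirm by immunoblot that the wild type is cleaved and the mutant is intact. We will also check that expression and delivery to the cell surface are comparable.

For each culture, we will quantify the same upstream peptide and express each glycoform as a fraction of that peptide's summed signal, including its unmodified form. We will report mutant-minus-wild-type differences with confidence intervals, treating cultures as the replicates.

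A reproducible shift will be read as evidence that cleavage influences glycosylation. A narrow interval around zero will indicate little effect on that peptide.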